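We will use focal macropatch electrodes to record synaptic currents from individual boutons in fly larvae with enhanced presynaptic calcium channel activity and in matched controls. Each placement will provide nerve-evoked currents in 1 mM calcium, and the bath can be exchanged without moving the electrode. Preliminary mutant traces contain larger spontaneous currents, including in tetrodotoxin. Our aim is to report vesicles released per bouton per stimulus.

Spontaneous currents will not serve as our unit. At hyperexcitable boutons they may contain several vesicles despite tetrodotoxin, making release appear too low whichever electrode is used.

Keeping the seal stable and omitting tetrodotoxin, we will reduce calcium, including inside the pipette, until about 80% of suprathreshold stimuli fail. Each genotype will get its own titration. From about 100 correctly timed successes, we will locate the first amplitude peak above failures and divide that site's mean working-calcium current by it. Because evidence for multivesicular minis is indirect, we will check that this peak persists at lower calcium and compare it with the site's spontaneous currents.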